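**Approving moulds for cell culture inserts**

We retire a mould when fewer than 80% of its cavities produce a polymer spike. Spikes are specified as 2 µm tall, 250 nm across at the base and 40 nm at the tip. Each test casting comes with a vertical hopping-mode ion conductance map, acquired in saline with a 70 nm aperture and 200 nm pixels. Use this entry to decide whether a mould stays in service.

1. Treat empty positions as unconfirmed. Such steep walls barely reduce current, so the pipette can pass intact spikes and first reach its setpoint near the floor.
2. Rescan with the pipette and hopping axis about 35° above the casting, because walls facing the aperture can stop the approach. Use hops exceeding height/sin 35°, about 3.5 µm, for clearance.
3. Count spikes from these scans, rotating the casting to uncover shadowed positions.
4. Verify detection on a known good casting and check it for damage, because supporting evidence is limited.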